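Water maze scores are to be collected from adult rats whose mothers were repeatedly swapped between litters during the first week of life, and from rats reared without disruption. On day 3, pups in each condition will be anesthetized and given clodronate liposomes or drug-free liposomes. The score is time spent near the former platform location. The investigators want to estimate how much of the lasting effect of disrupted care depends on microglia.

Add uninjected and saline groups under both rearing conditions. The reason follows from what each pup experiences.

Within one sex, let D be the stressed mean minus the normally reared mean. Anything affecting both rearing groups equally cancels, but anything interacting with stress remains.

Let S be the effect of stress alone. Anesthesia and injection add an interaction P. Liposomes, which newborn microglia engulf and may be changed by, add an interaction V. Then:

D(uninjected) = S

D(saline) = S + P

D(empty) = S + P + V

Call the effect remaining after clodronate R. The usual measure of rescue is:

D(empty) − D(clodronate) = S + P + V − R

This can be large even when S is zero, because depletion may prevent harm that required the injection. The added groups separate the terms:

P = D(saline) − D(uninjected)

V = D(empty) − D(saline)

Estimate each with a confidence interval, since neither interaction is established for behavior. If S shows a deficit, P and V are convincingly small, and clodronate shrinks the deficit, the data support microglial involvement in stress alone.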